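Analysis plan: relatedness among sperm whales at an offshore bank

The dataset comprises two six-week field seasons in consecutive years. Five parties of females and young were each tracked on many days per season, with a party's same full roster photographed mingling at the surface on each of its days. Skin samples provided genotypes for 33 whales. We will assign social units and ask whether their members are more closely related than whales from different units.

Units will be defined by the conventional rule, which links whales identified within two hours of each other in at least two years.

That rule causes trouble when a lengthy archive accumulates links across a gradual merger, or between matrilines that are frequently apart. Here every link must hold in both of two consecutive seasons, and each party's roster was the same throughout. There is no changing history for the rule to collapse, so its output will be final, without a year-by-year search for subdivision.

Assignments will be made blind to genotype. We will then estimate relatedness for all sampled pairs and code each pair as sharing a unit or not. A one-sided Mantel test with 10,000 permutations of individual identities will assess whether the two matrices are positively correlated, at a significance level of 0.05. Permutation is needed because pairs containing the same animal are not independent.

We will present the correlation, its p-value, and the within-unit and between-unit averages. Conclusions will refer to membership during the two seasons surveyed.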